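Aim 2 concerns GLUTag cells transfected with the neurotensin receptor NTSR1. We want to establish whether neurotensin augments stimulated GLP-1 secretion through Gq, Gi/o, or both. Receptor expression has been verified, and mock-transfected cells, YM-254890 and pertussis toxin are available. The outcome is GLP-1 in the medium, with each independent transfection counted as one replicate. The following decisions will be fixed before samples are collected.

**Stimulus.** The Gq comparison will use 300 nM phorbol 12-myristate 13-acetate (PMA) for two hours in 1 mM glucose. This is the most consequential choice in the plan. PMA acts on protein kinase C, downstream of Gq, and gives a roughly fourfold rise that YM does not detectably reduce. The customary forskolin/IBMX response is suppressed by YM regardless of the introduced receptor, strongly at 3 µM and still at 100 nM. Arithmetically, losing a third of overall secretion would erase an intact 50% enhancement and mimic Gq dependence.

**Inhibitor dose.** We will titrate YM against neurotensin-evoked calcium flux, beginning near 100 nM with 15–30 minutes of pretreatment, and select the lowest dose giving near-maximal block. Calcium responses to 15 mM KCl must be preserved.

**Conditions.** Receptor-expressing and mock cells will each receive buffer, PMA, or PMA plus neurotensin, under both vehicle and YM.

**Acceptance criteria.** Analysis will proceed only if YM spares PMA-only secretion and neurotensin has a detectable effect in vehicle. If PMA obscures that effect, we will pilot 50 mM KCl, which largely escapes suppression but is less well characterized. Any finding obtainable only with forskolin/IBMX will remain provisional pending genetic confirmation.

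**Estimation.** Within each pretreatment, the effect equals 100 × (secretion with PMA and neurotensin / secretion with PMA only − 1). Effects will be compared across transfections and presented beside raw concentrations. Attenuation by YM will support a role for Gq, whereas an unchanged effect despite verified calcium blockade will count against it.

**Gi/o arm.** Parallel wells will receive 100 ng/mL pertussis toxin overnight, which should relieve inhibition by 1 µM somatostatin. Forskolin/IBMX is acceptable in this arm because the toxin spares its response in control cells. All pathway conclusions will rest on measured secretion, since calcium and cAMP need not track release.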